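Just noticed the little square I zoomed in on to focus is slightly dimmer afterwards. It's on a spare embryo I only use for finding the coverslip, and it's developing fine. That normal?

Yes, that's normal, and it's almost certainly photobleaching. Zooming in concentrates the same laser power on a smaller area, so the fluorophores there get a much larger dose and you see a dim square when you zoom back out. Since the embryo is a spare and is developing fine, there's nothing to fix.

The square may fill back in over minutes as unbleached protein moves in, or linger if your marker turns over slowly. Neither is a cause for concern.

To avoid the same thing on the embryos you want to measure, find them in transmitted light, then focus at low zoom with a fast scan and the lowest laser power that shows you anything. Turn up the detector gain for this, since a noisy image is fine for focusing, and stop the live scan whenever you aren't looking. If you need to zoom in, use a patch away from your region of interest, particularly if you'll be comparing intensities.

You can also save the z position you found on the spare, which should put you close to focus for the other embryos on that coverslip.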